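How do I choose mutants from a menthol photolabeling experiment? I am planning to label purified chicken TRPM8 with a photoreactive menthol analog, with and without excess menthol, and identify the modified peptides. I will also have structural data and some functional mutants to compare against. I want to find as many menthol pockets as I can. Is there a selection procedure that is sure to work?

No procedure is guaranteed, and the one I recommend has not been shown to pick better targets than keeping only the adducts that menthol suppresses. Its benefit is that it retains leads which that filter would delete.

The precedent is HCN1 in detergent. There, AziPm labels helix S6 next to a probable propofol site, and excess propofol produces no clear decrease. The label could still be incidental sticking, and how often this happens in proteins such as TRPM8 is uncertain.

Record all reproducible adducts, run a probe titration, and compare 100-fold excess menthol with matched vehicle. Give top priority to sites that label at low concentration, level off and lose signal with menthol. Retest the others with less probe and the same menthol concentration, confirming that a known protected peptide still responds. Promote any that fall by more than replicate scatter.

Labeling that survives this test neither establishes nor excludes a menthol site. Call it unresolved, and make mutants wherever your structures or functional results independently point to a pocket close by.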